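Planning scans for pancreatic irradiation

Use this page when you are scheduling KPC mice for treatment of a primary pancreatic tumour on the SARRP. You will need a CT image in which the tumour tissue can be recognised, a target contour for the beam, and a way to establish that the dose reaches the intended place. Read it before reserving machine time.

1. Give intravenous Fenestra LC the day before CT, initially at the supplier's dose. This liver agent collects in the tumour, which is otherwise lost among adjacent organs.
2. Wait about 24 hours. This matters most, because after only one hour the vessels are visible but the tumour's limits are vague.
3. Image at 60 kV and 0.8 mA with 1440 projections. Log roughly 6 cGy, since imaging adds to the animal's dose.
4. Pick out the liver and spleen by shape and position, as brightness alone does not identify cancer.
5. Enclose all of the patchy mass in your contour. Uptake is uneven, so following only the bright parts could leave tumour untreated.
6. Review leftover enhancement before redosing, because the tumour can still be detectable six days on.
7. In mice assigned to targeting checks, collect tumour, kidney and adjacent duodenum one hour after 4 Gy, and stain for γH2A.X. The duodenum is included because it can also be irradiated. Accept the targeting when the tumour is positive and the spared kidney is negative.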